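A live auxotroph that fails to grow in unsupplemented medium can still multiply in immunodeficient mice without reverting. In Rag1−/− mice on the C57BL/6 background, 10^6 intraperitoneal tachyzoites of the Toxoplasma uracil auxotroph OMP (ΔompdcΔup) kill in two to three weeks. Free peritoneal parasites increase roughly tenfold by day 12 while remaining uracil-dependent. Relying on culture with and without uracil, or on a related strain's safety record, can therefore cost you the whole cohort.

The likely explanation is that uncleared parasites grow on host uracil. In fibroblasts, OMP starts replicating at about 1 µM uracil, roughly thirtyfold less than the auxotroph cps1-1 needs. Rag1−/− mice reportedly tolerate cps1-1, but that contrast could also reflect differences in persistence, inflammatory activity or experimental conditions. Titrating uracil against a reference strain reveals rescue by trace amounts, though a high threshold is not established as a sign of safety.

Low parasite counts do not guarantee survival. At this dose, OMP kills mice lacking αβ T cells or IL-10 despite low counts of free peritoneal parasites at day 12. These deaths depend on the parasite protein GRA24 and probably result from inflammation. Expect deaths in Stat1−/− mice and those depleted of both CD4+ and CD8+ T cells, and partial susceptibility in those lacking IFN-γ or CD8+ T cells. In susceptible hosts, plan for humane endpoints and early sampling, finishing by about day 12 in Rag1−/− mice.

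Treating this dose as nonlethal remains right in wild-type C57BL/6 mice and those lacking B cells, γδ T cells, IL-12p40 or MyD88. Culture with and without uracil also remains the right test for reversion or wild-type contamination.

For any other pairing of auxotroph and immunodeficient host, or a new dose, route or background, run a pilot. Give the planned dose to about four mice of the intended genotype and four wild-type controls, and watch them beyond day 21 with humane endpoints. Count peritoneal parasites in any that sicken, adding a day 12 group if non-replication matters. Wash and reculture recovered parasites, for example on fibroblasts for three days with and without 300 µM uracil.

If they grow without the supplement, replace the stock. If mice sicken or counts rise while the parasites remain auxotrophic, change the strain or dose and pilot again. Commit the full cohort only once you know how that strain, at that dose, behaves in your intended host.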